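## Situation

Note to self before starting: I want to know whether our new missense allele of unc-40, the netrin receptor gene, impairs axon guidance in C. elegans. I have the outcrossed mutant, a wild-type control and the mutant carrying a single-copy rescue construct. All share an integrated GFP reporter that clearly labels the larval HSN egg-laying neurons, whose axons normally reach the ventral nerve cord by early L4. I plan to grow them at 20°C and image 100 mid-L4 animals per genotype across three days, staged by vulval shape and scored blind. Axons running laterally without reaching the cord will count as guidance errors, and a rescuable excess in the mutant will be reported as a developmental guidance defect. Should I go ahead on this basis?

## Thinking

Could a slow-growing mutant look misguided simply because I examine it too soon? The axons normally reach the cord by early L4, and mid-L4 comes several hours later at 20°C. Staging by vulval shape absorbs a general developmental delay. A delay specific to HSN remains possible, but I am counting axons that run laterally, which means they have grown in the wrong direction. Even if some eventually find the cord, that would still be an error during development.

Next I wonder whether I could miss the relevant structure or be looking at the wrong neuron. The reporter clearly labels larval HSNs, so visibility is settled. I know as a matter of worm biology that HSN depends on UNC-40 for ventral growth, making it a suitable test. Loss of UNC-40 can also displace the cell body, but that would not make an axon that reaches the cord satisfy my error criterion.

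The reporter might itself disturb a few axons, but all three strains share it. A linked mutation could have survived outcrossing, but restoring unc-40 would not generally correct its effects, and a single copy makes overexpression artefacts unlikely. A missense protein might interfere with the wild-type receptor and leave rescue incomplete. That risk could weaken a result, but would not manufacture a rescuable excess.

Are the numbers adequate? If wild type shows about 2% errors and the mutant 15%, then 100 animals each gives a 13-point difference with a standard error near four points, counting each animal once. That is readily detectable. A defect of only a few percent could escape me, but my proposed claim concerns a positive result. Roughly 33 animals per genotype per day is manageable, three days will show whether the difference repeats, and blind scoring protects the borderline calls.

None of these objections undermines the comparison, and I am confident the design supports the intended conclusion. I will go ahead as written and report a rescuable excess as a developmental guidance defect.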